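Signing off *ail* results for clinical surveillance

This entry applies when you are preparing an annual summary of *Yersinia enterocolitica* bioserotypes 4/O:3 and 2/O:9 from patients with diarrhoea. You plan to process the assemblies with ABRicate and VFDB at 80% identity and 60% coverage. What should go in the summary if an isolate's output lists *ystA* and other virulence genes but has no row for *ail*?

**Hold the negative.** Enter "not detected by the screen; carriage undetermined." This configuration, with one VFDB version, misses *ail* across complete collections of carriers in these biotypes while the remaining output looks normal. The reason is unsettled, and could be a divergent reference or a fault in indexing, naming or output handling.

**Make the call.** Annotate the assemblies with Bakta 1.10.1 and pull out *ail* with an extraction script. This finds carriers that the screen loses, and you do not need to identify the cause first.

**Test the screen before using it alone.** Submit independently confirmed carriers of each surveyed lineage and a non-carrier, changing nothing in the pipeline. Do not substitute *Y. pseudotuberculosis*, whose *ail* the screen finds in everyday use.

- If all carriers yield *ail* and the non-carrier does not, retain the screen for those lineages.
- If a carrier yields other expected genes but no *ail*, continue annotating.
- If anything else happens, troubleshoot the run.

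**Complete the summary.** Sign off each call with its method, versions, thresholds and control results.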